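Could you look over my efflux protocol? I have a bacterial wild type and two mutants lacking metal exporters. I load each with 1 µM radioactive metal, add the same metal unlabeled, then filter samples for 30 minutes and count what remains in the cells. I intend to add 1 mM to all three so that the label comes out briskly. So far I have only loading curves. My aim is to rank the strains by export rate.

Choose the dose separately for each strain, because that unlabeled chase also loads cells with metal. Deleting exporters can lower tolerance over a hundredfold. Near the inhibitory concentration, surplus metal may impair cells and dilute their tracer, so a tenfold stronger chase can cut measured efflux by a third or more.

1. Measure each strain's half-inhibitory concentration for growth (IC50) in your assay medium.
2. Start near a tenth of it, keeping a large excess over tracer. Lower the tracer concentration if necessary. Include neighboring doses, one tolerated by all three strains, and an unchased control.
3. Measure total cellular metal by ICP-MS before and after every chase. Counts cannot reveal unlabeled overload.
4. Fit C(t) = C0 × exp(−kt), and compare k, retained fraction and initial net rate, k × C0.
5. Wherever label loss slows while total metal soars, use a lower dose. That pattern does not prove that total export fell.

Evidence for this slowdown is limited to zinc in one species, and your wild type may show none. Your dose series will tell you.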